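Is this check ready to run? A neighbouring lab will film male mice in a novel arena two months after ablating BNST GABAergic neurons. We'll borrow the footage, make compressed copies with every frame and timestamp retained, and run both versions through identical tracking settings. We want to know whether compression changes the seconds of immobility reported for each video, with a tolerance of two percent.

Most people would worry about dropped frames, but you are keeping them all.

The detail that catches my eye is immobility measured long after inhibitory cells are removed. Circuits deprived of inhibition can seize, leaving an animal motionless for reasons unrelated to fear. This ablation can produce epilepsy in one to two months, probably by that route, and novelty seems to provoke episodes. Anyone inferring anxiety from these sessions would need concurrent video-EEG.

That error only arises when someone assigns a cause to the stillness. You are comparing two copies of the same footage. Some pauses may well be ictal or postictal, but each appears in both files, and any disagreement still comes from compression.

Go ahead as planned. Process every pair, plot the differences against the original scores, and accept the compression if they fall within your two percent.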